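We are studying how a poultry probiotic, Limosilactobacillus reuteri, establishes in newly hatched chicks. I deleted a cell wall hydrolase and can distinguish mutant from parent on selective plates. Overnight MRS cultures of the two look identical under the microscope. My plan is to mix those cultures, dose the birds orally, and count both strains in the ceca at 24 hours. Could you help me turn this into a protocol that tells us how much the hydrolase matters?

The main change I would make is to dose a second set of chicks with actively growing cells. Identical overnight cultures tell you little, because an envelope mutant's abnormalities can disappear when growth stops. Such cells may withstand the upper gut and divide only somewhere gentler, making an important gene seem minor.

Start at the microscope. Measure length and width, and look for branching, in exponential and stationary MRS cultures of each strain. Stay with MRS, since another medium could change the phenotype. Steady hydrolase expression would not establish steady shape.

Next, record a growth curve for each strain, as the mutant may lag. Use these to schedule a mixture of two exponential cultures and a mixture of two stationary cultures. Look at both again on dosing day.

Work out colony-forming units per unit of optical density for each strain and phase, because altered shape can shift that conversion. Give both sets of birds the same viable dose, with the same washes and waiting times, and plate each mixture.

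At 24 hours, calculate each chick's competitive index by dividing its cecal mutant-to-parent ratio by the plated ratio in its own dose. Test the log indices of one set directly against the other. Dividing one geometric mean by the other gives the size of the phase effect.

Alongside the birds, put both mixtures into broth, where a loss would point to a general growth or handling cost. Also count survivors of a short bile treatment in each phase to assess envelope fragility.

State the inoculum phase beside every index. If the sets differ, the defect depends on that phase. If both are close to one, the hydrolase adds little in chicks at 24 hours. The evidence behind this advice is sparse and Gram-negative, and the mechanism is unproven, so your own comparison must settle it for this organism.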